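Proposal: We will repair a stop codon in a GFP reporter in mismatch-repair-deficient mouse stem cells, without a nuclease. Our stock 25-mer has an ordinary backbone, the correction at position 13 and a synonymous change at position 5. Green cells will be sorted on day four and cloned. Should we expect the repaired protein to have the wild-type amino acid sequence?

Review: The oligo carries two changes, and sorting sees only one. Whenever a donor is shortened inside the cell, an unselected outlying change can be left behind unnoticed. Position 5 is usually lost in this way, probably through an endonuclease cut between it and the centre. A project that needed it would make the three linkages from 5 to 8 phosphorothioate.

I expect most of these clones to lack it too. However, the question concerns the protein, and the change is synonymous. A clone that keeps it and a clone that loses it encode the same amino acids, so no rate of loss can alter the answer.

Expect the wild-type sequence wherever the intended correction has gone in. Use the stock oligo, sort as proposed, and confirm the repaired codon by routine sequencing.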